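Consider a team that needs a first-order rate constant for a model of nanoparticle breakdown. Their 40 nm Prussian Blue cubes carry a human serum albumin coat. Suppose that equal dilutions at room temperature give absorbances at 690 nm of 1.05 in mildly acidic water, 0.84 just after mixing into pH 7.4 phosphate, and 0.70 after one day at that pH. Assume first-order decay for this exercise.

Question 1: Which absorbance belongs at the start of the decay?

The curve starts at 0.84. The gap from 1.05 opens within seconds, as a reversible acid-base change lowers and blue-shifts the band. Decomposition is the slower fall afterward.

Question 2: What would starting from water do to the model?

It would give ln(1.05 / 0.70) over one day, or about 0.41 per day, more than doubling the rate.

Question 3: Which constant should the team adopt?

Taking the fresh phosphate sample as 100%, they should use ln(0.84 / 0.70) over one day, or about 0.18 per day.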